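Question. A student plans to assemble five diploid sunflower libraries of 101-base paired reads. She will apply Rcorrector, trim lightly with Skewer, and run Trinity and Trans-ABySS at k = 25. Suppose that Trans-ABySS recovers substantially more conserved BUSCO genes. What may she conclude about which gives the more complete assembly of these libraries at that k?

Model answer. One processing choice is applied to two different tools. Such a design can distort a ranking, because a tool operating far from its optimum is underrated. For that to happen, the choice must suit one candidate appreciably better than the other.

This would be so with SOAPdenovo-Trans. At k = 25, light trimming can cost it about half its BUSCO recovery, and it needs corrected reads cut with a Q15 sliding window, even at the price of nearly a quarter of them.

Her candidates, however, are Trinity and Trans-ABySS. Both are fairly insensitive to trimming, and both usually do slightly better when it is light. There is no conflict of preferences to produce a large gap. She should use the shared light trim and, given that result, conclude that Trans-ABySS assembles these libraries more completely at k = 25.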